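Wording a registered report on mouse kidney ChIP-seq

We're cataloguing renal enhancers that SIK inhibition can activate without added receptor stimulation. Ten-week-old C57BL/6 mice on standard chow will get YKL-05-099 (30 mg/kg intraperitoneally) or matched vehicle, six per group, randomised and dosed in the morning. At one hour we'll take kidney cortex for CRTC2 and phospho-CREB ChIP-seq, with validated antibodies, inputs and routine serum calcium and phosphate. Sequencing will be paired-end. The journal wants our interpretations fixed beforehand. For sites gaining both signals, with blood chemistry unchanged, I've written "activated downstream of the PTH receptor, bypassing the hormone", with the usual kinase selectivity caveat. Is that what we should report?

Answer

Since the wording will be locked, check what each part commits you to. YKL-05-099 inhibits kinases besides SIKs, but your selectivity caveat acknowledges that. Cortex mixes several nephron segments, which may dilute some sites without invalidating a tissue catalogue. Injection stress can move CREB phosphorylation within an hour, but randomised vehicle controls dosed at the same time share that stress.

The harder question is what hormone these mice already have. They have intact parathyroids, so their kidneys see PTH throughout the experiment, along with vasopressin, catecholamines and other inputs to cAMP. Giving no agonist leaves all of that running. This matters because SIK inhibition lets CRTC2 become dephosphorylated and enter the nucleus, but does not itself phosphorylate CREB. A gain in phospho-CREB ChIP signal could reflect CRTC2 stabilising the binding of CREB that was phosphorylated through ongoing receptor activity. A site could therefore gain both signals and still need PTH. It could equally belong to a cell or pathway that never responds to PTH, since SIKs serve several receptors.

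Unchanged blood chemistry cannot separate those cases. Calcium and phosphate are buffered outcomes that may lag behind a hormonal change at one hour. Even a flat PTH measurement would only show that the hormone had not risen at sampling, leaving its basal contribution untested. Yet a rise is what would most damage a catalogue of activation without added stimulation. Could the injection itself cause one? The drug reaches the organs that regulate PTH, and vehicle mice would share none of that effect, so equal hormone levels can't be assumed.

The direction and timing are experimental findings from limited data, beyond what the pathway predicts. YKL-05-099 can elevate PTH by one hour while calcium and phosphate look normal, so your phospho-CREB gains in particular risk being hormone-driven. That attribution is only correlative, and not every lab sees a rise with SIK inhibitors, which makes your own measurement necessary.

I would drop "bypassing the hormone" and register a serum PTH time course spanning your harvest. Add a structurally unrelated inhibitor such as SK-124, which can recruit CRTC2 without raising PTH. State beforehand that shared gains are probably direct if PTH stays flat in that arm, while gains seen only alongside a PTH rise may be indirect.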